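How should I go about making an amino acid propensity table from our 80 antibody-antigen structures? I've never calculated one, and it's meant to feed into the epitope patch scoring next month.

Calculate a log-odds score for each amino acid, comparing epitopes with the rest of the antigen.

1. Cluster antigens at about 70% identity and downweight repeated epitopes, so favourites like lysozyme don't dominate.
2. Label residues as epitope if any heavy atom lies within 4 Å of the antibody.
3. Use all other residues as background, including buried ones. When every residue is ranked, much of the signal is surface-versus-core composition, which a separate exposure term doesn't fully replace.
4. Count amino acids in both groups, add one to each count, and convert to frequencies.
5. Take ln(epitope frequency/non-epitope frequency), so positive means enriched.
6. Bootstrap over clusters for error bars, expecting noisy cysteine, methionine and tryptophan values.

Average these scores over each patch, and test only on clusters left out of the table, or performance will look too good.

If you'll only rank surface patches, either background might win. Build a second table from residues above 5% relative accessibility (FreeSASA, without the antibody) and compare both on exposed residues.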